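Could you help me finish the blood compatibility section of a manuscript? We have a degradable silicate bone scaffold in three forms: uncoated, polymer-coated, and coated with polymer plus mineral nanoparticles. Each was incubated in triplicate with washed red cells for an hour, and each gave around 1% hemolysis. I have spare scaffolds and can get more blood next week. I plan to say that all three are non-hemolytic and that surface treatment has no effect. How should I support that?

Hold both claims until you have incubated the scaffolds for a full day. A degradable silicate continues reacting with its medium, and an hour may be too short for any resulting injury to appear. Heavy lysis, and wide gaps between formulations, can develop later. No statistical treatment of your present numbers can exclude that.

Here is my plan for next week.

1. Run 1-hour and 24-hour arms side by side in independent triplicate tubes, preferably with several donors. This is the change that matters most. Include 3 and 8 hours if you want to locate the onset.
2. Equip every arm with a saline negative, a water-lysed positive and cell-free blanks for each formulation. Background lysis and debris both change overnight.
3. Fix the mass, volume and buffer throughout. One reasonable, though unvalidated, loading is 90 mg per 0.9 mL of 1% washed red cells in sterile phosphate-buffered saline.
4. After incubation at 37 °C, centrifuge, transfer the supernatant and centrifuge that again.
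5. Record A541 − A700 and deduct the appropriate blank. Using corrected values from a single arm, compute hemolysis (%) = 100 × (sample − negative)/(positive − negative).
6. Check supernatant pH, and expose spare scaffolds to dilute lysate for 24 hours. A fall in signal relative to lysate alone means that hemoglobin loss could be passing for protection.
7. Repeat with fresher cells if the overnight negative shows appreciable lysis. If every group nears 100%, lower the loading or compare at an intermediate time.

Publish both times and rank the formulations by the later reading. Mass loss cannot stand in for it, since the fastest-degrading scaffold need not be the most damaging. Mention that the usual cutoffs, below 2% to pass and above 5% to fail, come from short tests.

Delayed lysis is thinly documented, so your materials may or may not show it. If they do, investigate further, remembering that a sealed tube is probably harsher than the body.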